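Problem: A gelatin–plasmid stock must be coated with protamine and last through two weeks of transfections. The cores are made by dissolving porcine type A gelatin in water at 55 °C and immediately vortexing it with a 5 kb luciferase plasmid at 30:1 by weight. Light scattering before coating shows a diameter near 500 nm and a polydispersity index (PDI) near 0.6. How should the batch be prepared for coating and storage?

Most people would first add a chemical crosslinker. That would preserve oversized cores and could bind the DNA covalently. Remake the cores first, because mixing at 55 °C can double their diameter and greatly broaden the distribution.

Dissolve the gelatin hot at 3 mg/mL in purified water, then bring it and the 100 µg/mL plasmid to 37 °C. Add DNA to an equal volume of gelatin and vortex at full speed for one minute. Look for 150–200 nm and a PDI near 0.2. If you miss, screen ratios from 20:1 to 100:1 and select a measured ratio slightly off zero zeta potential, since neutral particles aggregate.

Only then apply heat. Give the assembled cores four cycles of 30 minutes at 55 °C and 5 minutes at 0 °C, coat them, and store them at 4 °C. Cycling can extend the size stability of coated particles from days to weeks. Support is limited to one gelatin at 30:1, so recheck size before each use and compare transfection with a freshly coated, uncycled portion.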